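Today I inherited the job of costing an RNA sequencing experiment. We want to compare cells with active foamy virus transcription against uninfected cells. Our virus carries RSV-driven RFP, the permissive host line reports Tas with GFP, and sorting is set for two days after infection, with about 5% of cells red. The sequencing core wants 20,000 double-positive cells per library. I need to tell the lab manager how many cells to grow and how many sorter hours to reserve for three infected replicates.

The whole budget hangs on how many red cells will be green. Permissiveness tempts me to say half, but RSV drives RFP whether or not Tas ever gets going. With silent and defective genomes included, a tenth is the better opening guess. I cannot borrow the high overlap of a Tas-linked marker, which never displays those genomes.

The cells to process equal the target divided by the product of red fraction and active share. That gives 20,000/(0.05 × 0.1), or four million per library. If I allow for recovering only half, I need eight million at harvest. At 3,000 cells per second, each replicate takes about 45 minutes, so three need two and a quarter hours plus setup. Guessing half active would have bought just 4,000 cells per library.

Before committing money, I will measure both fractions in one pilot well, since my guess has support from only a single setting. Any later arm that represses the internal promoter gets its own budget, because a tenfold lower share means at least tenfold more sorting. If we also save the red-only cells, I will label them by colour, as nothing here establishes latency.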